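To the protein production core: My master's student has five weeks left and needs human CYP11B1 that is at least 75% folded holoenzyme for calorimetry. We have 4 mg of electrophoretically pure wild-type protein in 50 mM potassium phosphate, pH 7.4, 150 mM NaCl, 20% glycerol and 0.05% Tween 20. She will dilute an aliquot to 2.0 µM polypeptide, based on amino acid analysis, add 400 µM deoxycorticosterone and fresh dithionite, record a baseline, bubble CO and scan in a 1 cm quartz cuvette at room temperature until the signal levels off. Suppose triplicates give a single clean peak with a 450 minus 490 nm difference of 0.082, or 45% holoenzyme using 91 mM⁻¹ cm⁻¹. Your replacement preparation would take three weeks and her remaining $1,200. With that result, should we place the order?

Your arithmetic holds: 0.082 divided by 91 mM⁻¹ cm⁻¹ gives 0.90 µM, or 45%, whereas 75% would read about 0.137. Amino acid analysis of a pure protein is unlikely to be wrong by that much, and so is the standard extinction coefficient. Glycerol and a little Tween are ordinary stabilizers, and a clean peak with nothing at 420 nm argues against a large pool of damaged, CO-binding protein.

That leaves 55% of the polypeptide unseen. It could be apoprotein, but the assay counts only heme that has been reduced and has bound CO, and nothing here shows that all of it has. Dithionite can reduce mitochondrial P450s slowly and incompletely, and intact enzyme left ferric would give neither a 450 nor a 420 nm difference peak. Deoxycorticosterone should help reduction, but does not guarantee completion. The plateau does not settle it either, since the signal can also level off as dithionite is spent or as formation of the complex is offset by heme loss. Triplicates would share that bias. So would a replacement batch, which could leave her reading 45% again with two weeks and no money.

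Missing heme and unreduced heme are easy to tell apart. A pyridine hemochrome assay releases the heme from the protein, so it does not depend on how readily the enzyme accepts electrons, and it takes an afternoon and a small part of your 4 mg. About 0.45 heme per polypeptide would confirm your reading, while 0.75 or more would mean that the CO assay missed a substantial pool. Heme content alone would not prove that pool is properly folded, but recovering it at 450 nm with the natural electron donors would be good evidence.

I am confident that this result alone does not justify the order, though the batch may yet fail. Hold off and measure total heme this week. If it is clearly below 0.75 per polypeptide, order at once. Otherwise, repeat the CO spectrum with adrenodoxin, adrenodoxin reductase and NADPH, and order only if that also falls short of 75%.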